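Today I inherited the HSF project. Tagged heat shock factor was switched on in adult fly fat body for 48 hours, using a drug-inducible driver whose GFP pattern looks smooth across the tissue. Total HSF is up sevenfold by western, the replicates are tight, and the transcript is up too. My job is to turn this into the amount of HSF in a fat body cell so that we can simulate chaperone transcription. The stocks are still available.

What do I actually know about single cells? Only that the driver is active in them. HSF could be made or degraded unevenly where GFP is not, and a few heavily loaded cells would give equally tight blots. I don't know how common that is, so I need to look.

I will repeat the induction at the same age, dose and duration and immunostain HSF alongside uninduced tissue. I will pick cells from the Hoechst channel, so that dark ones are included, and measure them below saturation with background removed.

A shift of the entire population lets me keep seven. If only some cells shift, I will count the fraction f above a cutoff set on controls, fly by fly. Their level is then 1 + (7 − 1)/f, provided the rest are unchanged and cell sizes and starting levels are similar. A third responding would mean nineteenfold. I will bootstrap over replicates and move the cutoff to test stability.

Then I will simulate responders and nonresponders separately and weight their outputs, since transcription can saturate.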